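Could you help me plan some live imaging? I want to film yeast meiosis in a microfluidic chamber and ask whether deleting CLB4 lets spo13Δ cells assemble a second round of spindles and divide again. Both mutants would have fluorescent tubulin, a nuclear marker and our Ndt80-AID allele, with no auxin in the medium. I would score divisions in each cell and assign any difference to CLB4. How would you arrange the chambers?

Use four chambers per run: spo13Δ and spo13Δ clb4Δ, each with Ndt80-AID and with untagged Ndt80. Keep the fluorescent markers and illumination identical.

The untagged pair matters most. Expect about half of your tagged spo13Δ cells to divide twice before you delete anything else. The uninduced tag reduces Ndt80 around tenfold even in strains lacking TIR1, although otherwise normal cells look nearly unchanged. Filming will record that rescue just as fixed samples would. Having the allele in both strains only tells you what CLB4 loss does in cells that are already partly suppressed.

Follow each cell long enough to catch a late second division, and calculate the fraction dividing twice among those that divide at all. From parallel uninduced cultures, blot matched stages with anti-Ndt80, since anti-AID cannot show the normal level.

If the deletion restores the second division in the untagged chamber, credit CLB4 loss. If it raises the fraction only among tagged cells, report an effect that depends on both alleles. If it raises neither, report no rescue by the deletion.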